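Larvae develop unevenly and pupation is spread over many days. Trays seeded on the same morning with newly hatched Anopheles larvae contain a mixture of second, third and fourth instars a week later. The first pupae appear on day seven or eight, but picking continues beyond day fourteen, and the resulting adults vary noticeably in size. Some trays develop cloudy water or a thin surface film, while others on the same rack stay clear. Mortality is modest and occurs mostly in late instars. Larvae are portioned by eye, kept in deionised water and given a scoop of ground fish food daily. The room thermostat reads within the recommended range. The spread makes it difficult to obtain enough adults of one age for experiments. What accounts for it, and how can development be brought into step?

The likeliest cause is unequal food per larva. Portioning by eye while feeding a fixed scoop leaves crowded trays hungry and slow, while sparse trays are overfed and foul, which probably explains the late deaths. Counting larvae in three clear and three cloudy trays should confirm it.

These changes usually bring most pupation within about three days:

- Seed counted larvae, hatched within 12 hours of each other, at 200 to 250 per litre in water about 2 cm deep. A photograph of a counted batch speeds later portioning.
- Match food to age. Per 250 larvae, start with about 20 mg daily for two days, 40 to 50 mg for the next two, then 80 to 120 mg split between two feeds. Pipetting a freshly shaken slurry keeps doses even.
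- Reduce the ration when food remains, skim off films and replace cloudy water. Adding 0.3 g of sea salt per litre supplies the minerals deionised water lacks.
- Measure water temperature on each shelf, aiming for 27 °C, since trays often run cooler than the air. If slow trays cluster by shelf, temperature is contributing, so rotate them daily.

If the spread persists, halve the density and try fresh food. For experiments meanwhile, seed extra trays, pick pupae daily and use adults from the two peak days. Keep later pupae for the colony to avoid selecting for fast development.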